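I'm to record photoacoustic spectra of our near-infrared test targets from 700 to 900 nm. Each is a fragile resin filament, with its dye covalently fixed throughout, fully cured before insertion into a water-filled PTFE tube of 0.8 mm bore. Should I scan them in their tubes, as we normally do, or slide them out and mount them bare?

Dye inside narrow plastic makes me pause, because a holder can collect molecules from solution and add them to the reading. Beads holding vesicles do that with RNA, inflating the apparent cargo. Aqueous indocyanine green does it on PTFE, apparently aggregating into a ring whose spectrum lies about 20 nm to the red. With that solution I'd be checking cross-sections against sulfate standards.

But the dye has to travel to the wall for any of this to happen. Mine is bonded into a solid that set before it met the tube, so there is no dissolved dye to collect. Bare mounting would risk breaking filaments to prevent something that can't occur. I'll leave them in their tubes, correct for pulse energy and subtract background as usual.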